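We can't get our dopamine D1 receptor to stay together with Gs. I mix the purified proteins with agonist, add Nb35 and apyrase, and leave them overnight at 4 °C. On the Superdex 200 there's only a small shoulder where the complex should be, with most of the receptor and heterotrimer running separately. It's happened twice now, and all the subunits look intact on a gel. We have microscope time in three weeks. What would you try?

My best bet is that the complex isn't forming efficiently in the cold. Preincubate the receptor with saturating agonist, add a 1.2-fold excess of Gs and leave it for one to two hours at room temperature. Then add a twofold excess of Nb35 and about 25 mU/mL fresh apyrase, with a few millimolar MgCl2 and 1 mM CaCl2, for another hour before chilling. Keep GDP carryover low.

Next most likely is dissociation on the column. Keep agonist in the running buffer and use LMNG/CHS. Dopamine oxidises readily, so try a tighter full agonist such as SKF-81297 at 10 µM, freshly made with ascorbate.

Intact bands can also hide inactive protein. A quick agonist-stimulated GTP turnover assay separates these possibilities: a good response points to assembly or stability, while none means testing the Gs against another receptor and checking D1 ligand binding. Compare conditions on small analytical runs before committing your stocks.

With three weeks, start the fallback now if you have the viruses. Coexpress D1 with dominant-negative Gαs and Gβγ, and form the complex in membranes before solubilising. Mini-Gs with Gβγ and Nb35 is another good route. Save that shoulder too, since grids take only 3 µL each.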